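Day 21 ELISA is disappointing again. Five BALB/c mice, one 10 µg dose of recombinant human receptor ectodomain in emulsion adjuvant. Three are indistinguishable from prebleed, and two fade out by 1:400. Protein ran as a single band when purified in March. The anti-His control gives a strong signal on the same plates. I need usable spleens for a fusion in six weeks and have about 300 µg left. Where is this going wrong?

The likeliest problem is that you've only primed them. One 10 µg dose of a soluble ectodomain often gives weak titers, and six weeks is enough for two boosts and a fusion.

Boost all five now with 20 µg subcutaneously over two sites, in incomplete Freund's or your usual booster emulsion, and bleed ten days later. At week three, give the best three another 20 µg and bleed again after ten days. Aim for titers above 1:10,000. Three to four days before fusion, give the best one or two 30 µg in saline, intravenously or intraperitoneally, watching for anaphylaxis. That uses at most 220 µg, leaving 80 µg, enough for about 15 plates at 50 ng per well. Order or make more now for screening and subcloning.

Before injecting, check the emulsion, my second suspect. A drop of a water-in-oil preparation should stay intact on water, so keep mixing if it disperses. This test doesn't apply to oil-in-water adjuvants. Also rerun the protein on reducing and nonreducing gels and measure its concentration after a hard spin, since it may have degraded or precipitated since March. Replace it if it has.

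The anti-His signal shows that tagged protein is on the plate, but says nothing about folding, and only validates your anti-mouse secondary if it uses the same one. A few wells coated with mouse IgG will check the secondary. If you need antibodies to the native receptor, also test sera on transfected and parental cells, and choose spleens on that basis.

If titers barely move after the first boost, suspect tolerance or weak T cell help, especially if the human and mouse ectodomains are very similar. Couple some protein to KLH and use that, with CpG added, for an earlier second boost. If an alignment today shows identity above roughly 90%, I'd start a few SJL or NZB/W mice on the conjugate as soon as protein allows, accepting that this backup may run late.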